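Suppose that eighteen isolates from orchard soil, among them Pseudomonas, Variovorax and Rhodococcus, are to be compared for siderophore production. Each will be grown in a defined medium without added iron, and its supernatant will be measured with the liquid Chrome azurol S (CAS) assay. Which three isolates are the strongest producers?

A siderophore titer comes from a strain and its medium together. Changing the carbon source can shift it fivefold, and strains differ in which source suits them, so either succinate or glucose alone can hide an excellent producer.

Wash each preculture three times in saline. Inoculate separate cultures containing 20 mM glucose and 30 mM succinate, which supply equal carbon, and add a third on 5 mM benzoate if feasible. Use M9-type medium with no added iron and full phosphate, about 70 mM. Cutting phosphate tenfold to avoid CAS interference can cost Rhodococcus erythropolis B7g up to two-thirds of its yield, so check before assuming that other strains tolerate it.

Sample on days 3, 5 and 9. Dilute supernatants and medium blanks fivefold in water, confirm that the blanks read like water with CAS reagent, and record stable absorbances at 630 nm. Convert (blank − sample)/blank within the linear range of desferrioxamine B standards in equally diluted medium, then multiply by five. Choose the three isolates with the highest titers, whichever substrate gave them.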